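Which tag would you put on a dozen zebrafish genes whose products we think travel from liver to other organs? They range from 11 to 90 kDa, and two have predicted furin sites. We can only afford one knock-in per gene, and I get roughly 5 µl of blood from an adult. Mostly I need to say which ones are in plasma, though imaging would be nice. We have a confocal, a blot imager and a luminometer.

I'd use HiBiT. At 11 amino acids, it is unlikely to disturb your smallest proteins, knocks in with an oligo donor, and can be read in about 1 µl of plasma on your luminometer.

Default to the C terminus unless it is functionally important. For the two furin substrates, tag the mature fragment you want to follow, away from the cleavage site. Test each design by transient expression before making lines.

Spin the blood promptly, since hemoglobin absorbs the light, and compare with untagged siblings. Check size by LgBiT blot where signal allows, because fragments also glow. Treat blanks as inconclusive, since without several known plasma proteins tagged the same way you won't know how often the assay misses one.

Imaging means anti-HiBiT staining of fixed tissue, which may miss scarce proteins. If that matters, add a small ALFA tag in the same insertion.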